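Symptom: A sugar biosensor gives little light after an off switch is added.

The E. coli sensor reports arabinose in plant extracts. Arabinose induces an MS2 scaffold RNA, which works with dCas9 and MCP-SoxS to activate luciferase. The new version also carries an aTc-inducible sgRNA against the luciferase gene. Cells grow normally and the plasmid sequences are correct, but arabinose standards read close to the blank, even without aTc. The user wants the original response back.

The likely cause is that leaked sgRNA is taking dCas9 from the activating guide and also repressing luciferase. Plain sgRNA appears to load more effectively than scaffold RNA, so a little can do considerable damage. This explanation rests on qualitative modelling, and results differ from lab to lab, so include the controls below.

1. Rebuild the off-switch guide on the activator's scaffold, such as b2 with one 3′ MS2 hairpin. This is the most important step, because it puts the guides on a similar footing for dCas9.
2. Check the positions. The activator belongs about 81 bases upstream of the transcription start. The repressor belongs downstream of the promoter, where it can still obstruct transcription while carrying SoxS.
3. Provide enough MCP-SoxS for both guides. Watch the blank, since modelling suggests that more raises background along with signal.
4. Express both guides moderately from tight promoters. Even matching guides can fill all the available dCas9.
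5. Measure luminescence per unit of cell density with no inducer, arabinose only, aTc only and both. Expect strong light with arabinose only, and confirm that aTc turns it off at your chosen site.
6. Repeat those conditions in a control where the repressing guide has no binding site. Adding aTc should now have no effect on activation. If light falls, the guides are probably still competing. Reduce repressor expression, then recheck that the real off switch remains strong enough.
7. Compare the two strains without aTc. If activation is weak only when the repression site is present, suspect leak and tighten the repressor's promoter.

Do not rely on cutting four bases from the sgRNA spacer. That can relieve indirect interference, but it is unlikely to restore activation when both guides act on one gene. Extra dCas9 is also predicted to help only partly, and high levels harm the cells.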